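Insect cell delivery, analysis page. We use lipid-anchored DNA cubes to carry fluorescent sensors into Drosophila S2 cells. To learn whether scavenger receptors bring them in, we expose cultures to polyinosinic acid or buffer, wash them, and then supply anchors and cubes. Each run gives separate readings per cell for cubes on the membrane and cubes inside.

The natural first move is to compare internal readings alone, but pretreatment may also reduce attachment, despite the lipid anchor.

1. Plan for both readings to drop. This is extrapolated from endothelial cells, so check your membrane readings.
2. Express each background-subtracted reading as a fraction of its buffer control. Similar decreases mean poorer attachment could explain everything.
3. Dilute cubes on control cultures and plot internal against membrane signal, since the relationship need not be proportional.
4. Infer impaired entry only when treated cultures lie below that curve, which allows for lost binding.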